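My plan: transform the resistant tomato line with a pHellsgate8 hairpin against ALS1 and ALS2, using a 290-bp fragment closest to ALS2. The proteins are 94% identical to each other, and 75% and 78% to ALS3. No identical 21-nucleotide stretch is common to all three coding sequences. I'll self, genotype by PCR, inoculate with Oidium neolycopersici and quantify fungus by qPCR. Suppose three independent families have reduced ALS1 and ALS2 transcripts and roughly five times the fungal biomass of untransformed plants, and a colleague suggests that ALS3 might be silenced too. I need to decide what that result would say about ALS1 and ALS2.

I need to compare how many effective small RNAs each gene would face. A 290-bp fragment offers 270 overlapping 21-nucleotide windows. Taking ALS2 as the source and guessing 90–94% nucleotide identity to ALS1, I get roughly 30–70 perfect matches there. For ALS3, at perhaps 70–75%, I expect fewer than one.

Having no stretch common to all three doesn't strictly exclude a match between the fragment and ALS3, and imperfect matches can sometimes act. Still, ALS3 should face roughly a hundredth of the matching small RNAs that ALS1 does. To overturn the reading, those few would have to silence it substantially, and that loss would have to cause the susceptibility. I think that unlikely, and aligning the fragment with ALS3 is a quick way to answer the colleague.

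Could insertion damage or tissue culture be responsible? That would hardly give the same fivefold increase in three independent families.

I would conclude that silencing ALS1 and ALS2 together compromises resistance to Oidium neolycopersici, with ALS3 an unlikely explanation. At least one of the pair is needed for full resistance, although this construct cannot say which, or whether both are.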